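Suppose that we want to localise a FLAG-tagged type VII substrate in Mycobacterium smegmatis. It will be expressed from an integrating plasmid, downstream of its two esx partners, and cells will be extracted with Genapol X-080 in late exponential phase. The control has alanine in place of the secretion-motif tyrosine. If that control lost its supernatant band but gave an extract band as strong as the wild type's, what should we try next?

Begin with the fact that a damaged component is standing in for an absent function. Damage often leaves some activity, and different readouts may need very different amounts of it. Yeast geneticists meet this with securin, a regulator of chromosome separation. Deleting it delays separation, yet degrading most of it can hasten separation, probably because the remnant still performs one of its two jobs.

Here the altered motif is the incomplete intervention, and the extract may be the readout that survives it. Calling the mutant band background would dismiss the whole wild-type signal. In M. marinum, a motif mutant can indeed lose release and keep extractability, while deletion of its esx pair removes both. That evidence covers one substrate and has no established mechanism, so in M. smegmatis it is a suspicion to test.

The next construct should lack both esx genes but retain the promoter and the substrate's ribosome-binding site, normal motif and tag. Blot whole cells, supernatant, extract and pellet, including a lysis marker. A valid control should show substrate in cells and none in extract or supernatant. If the extract band persists, chromosomal esx copies, pair-independent export or nonspecific extraction may be responsible, so test a mutant of the relevant secretion system.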